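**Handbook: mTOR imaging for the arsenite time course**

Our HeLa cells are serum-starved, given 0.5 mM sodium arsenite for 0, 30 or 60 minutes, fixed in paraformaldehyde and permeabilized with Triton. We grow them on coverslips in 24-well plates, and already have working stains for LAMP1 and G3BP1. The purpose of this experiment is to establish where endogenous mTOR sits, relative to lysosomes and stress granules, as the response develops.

A quick run with our usual mTOR antibody could wrongly report that mTOR never reaches granules. A quick run with a granule-detecting one could wrongly report that it abandons lysosomes. Each reveals a different pool, so steps 1 and 2 are essential.

1. **Use Cell Signaling 7C10 for lysosomes and Santa Cruz sc-1549-R for granules.** Extra markers cannot compensate for an antibody that misses a pool. If we have no sc-1549-R, find a replacement by testing antibodies to different epitopes on 60-minute samples.
2. **Give each its own matched coverslip at every time, including zero.** An anti-rabbit secondary would bind both. Pair 7C10 with LAMP1 and sc-1549-R with G3BP1, adding the other marker when hosts allow.
3. **Reserve two more wells per time for Raptor and the markers.** Raptor shifts into granules while 7C10 continues to label lysosomes, so that labeling cannot be reported as intact mTORC1.
4. **Identify foci by their markers.** By 60 minutes, expect mTOR-positive lysosomes to bunch beside the nucleus in about four cells out of five, against one in five untreated. These bunches can resemble granules, but the granule pool lies outside them.
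5. **Plot mask intensity divided by local cytoplasmic intensity, with separate curves for each antibody.** Their detection efficiencies differ, so the curves cannot be converted into percentages of cellular mTOR.
6. **Include mTOR knockdown for both stains.** This is particularly important for granules, where cross-reactivity has not been ruled out. It checks visible signal only and cannot replace the second antibody. RagA/RagB depletion should additionally turn lysosomal staining diffuse.
7. **Investigate granules that show Raptor without mTOR.** A detection failure is the first thing to exclude.

Support for the antibody difference is qualitative. Revalidate it if you depart from our cell line, stressor or fixation.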